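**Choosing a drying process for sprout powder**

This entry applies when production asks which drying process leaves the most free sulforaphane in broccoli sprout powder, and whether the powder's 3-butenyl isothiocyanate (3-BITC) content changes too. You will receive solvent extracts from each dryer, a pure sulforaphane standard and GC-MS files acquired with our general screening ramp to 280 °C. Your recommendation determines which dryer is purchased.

1. Rerun before ranking dryers, holding the oven at 150 °C until sulforaphane elutes. Hotter columns can convert it to 3-BITC, mimicking drying damage.
2. Use a 225 °C inlet, 20:1 split and 250–290 °C transfer line, because brief heating costs little.
3. Trace m/z 113 throughout the standard's run and require no hump before sulforaphane. The normal 3-BITC peak misses column losses.
4. Compare both programs using an internal standard before trusting the old files, because the size of this loss is poorly established.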